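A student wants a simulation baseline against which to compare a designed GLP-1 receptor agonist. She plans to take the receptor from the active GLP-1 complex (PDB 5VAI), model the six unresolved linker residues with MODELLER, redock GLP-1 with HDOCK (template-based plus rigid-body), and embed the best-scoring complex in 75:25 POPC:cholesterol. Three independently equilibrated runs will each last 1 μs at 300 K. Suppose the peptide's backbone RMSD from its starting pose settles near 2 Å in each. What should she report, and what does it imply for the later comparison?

Let's start with how much we are changing. Six residues are roughly 1.5% of the receptor, in a flexible linker between the extracellular domain and the first transmembrane helix. Could building them and redocking give us the wrong complex? We would need a displaced domain or a peptide shifted by something like a helical turn, about 5 Å. But both domains keep their experimental coordinates, the pocket is already shaped around this roughly 30-residue peptide, and template-based docking has the known complex to draw on. A short loop can also relax over tens to hundreds of nanoseconds. Serious distortion is unlikely, and an overlay on 5VAI will document the starting pose.

Now we set the clocks side by side. Side chains and nearby lipids rearrange in roughly nanoseconds to hundreds of nanoseconds, so a microsecond gives a poor local fit time to show itself. Without Gs, the receptor's intracellular face may begin closing over microseconds or longer, but that need not disturb the peptide at the other end. Dissociation of a high-affinity peptide takes roughly seconds to minutes, at least a million times longer than our runs. Staying bound therefore tells us little about affinity. A 2 Å plateau is ordinary thermal movement for a bound helix, especially from a starting structure of about 4 Å resolution.

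So she should report that GLP-1 holds a stable bound pose, at about 2 Å backbone RMSD in all three 1 μs runs, stating the alignment used and fitting on the receptor to capture movement within the pocket. That is a sound baseline. We then prepare and run the designed agonist identically and compare RMSD, residue fluctuations and persistent contacts. A similar plateau would support comparable pose stability, and reproducible drift would suggest a poorer fit, while a lower RMSD alone would not establish greater affinity or efficacy.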